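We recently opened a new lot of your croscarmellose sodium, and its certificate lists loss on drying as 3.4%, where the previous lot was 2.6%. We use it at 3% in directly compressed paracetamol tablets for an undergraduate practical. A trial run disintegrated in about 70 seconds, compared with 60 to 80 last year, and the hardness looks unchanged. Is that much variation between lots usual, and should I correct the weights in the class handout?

Yes, that variation is usual, and you can leave the handout as it is. Croscarmellose sodium is hygroscopic, and both lots are well within the pharmacopoeial limit of 10% loss on drying.

At 3% of the formula, the extra moisture amounts to 24 mg per 100 g of blend, far too little to matter. Your trial agrees, with disintegration in the middle of last year's range and unchanged hardness.

Just keep the container tightly closed and put out a small portion for each class, since an open tub can pick up more moisture than the difference between these lots.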